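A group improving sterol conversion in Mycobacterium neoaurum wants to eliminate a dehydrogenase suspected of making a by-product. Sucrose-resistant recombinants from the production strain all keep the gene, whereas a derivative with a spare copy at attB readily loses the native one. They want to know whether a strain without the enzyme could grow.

Most people would compare deletion frequencies and declare the enzyme indispensable. But, roughly,

recovery = formation × competitive success × sucrose survival × viability.

A product near zero does not identify which factor is small, so viability may be normal. To bypass the first three factors, start from the deleted derivative and displace its spare copy with an empty, differently marked attB vector, selecting only the incoming marker. Verify gene loss. Divide swaps per microgram by those from a gene-carrying control. A ratio near one shows dispensability and delivers the strain, while zero supports essentiality.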